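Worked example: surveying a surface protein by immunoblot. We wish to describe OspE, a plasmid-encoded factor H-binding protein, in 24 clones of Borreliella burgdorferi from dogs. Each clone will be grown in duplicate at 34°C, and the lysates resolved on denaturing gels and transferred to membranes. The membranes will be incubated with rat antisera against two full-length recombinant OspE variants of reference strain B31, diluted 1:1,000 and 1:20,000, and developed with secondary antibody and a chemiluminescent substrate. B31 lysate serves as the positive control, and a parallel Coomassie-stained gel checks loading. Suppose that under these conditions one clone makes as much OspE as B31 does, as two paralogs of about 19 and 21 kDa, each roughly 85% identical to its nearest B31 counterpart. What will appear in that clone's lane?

I picture one of these OspE molecules anchored by its lipid to the outer membrane of a cell growing at 34°C. Could there be too little of it to see? Expression does depend on culture conditions, and plasmids can be lost, but this clone is stipulated to make as much as B31 under these very conditions. During centrifugation and washing, the molecule stays attached to its cell, and a short cool wait is unlikely to remove protein that has already been made.

Next it is heated in SDS, unfolded, drawn through the gel and deposited on the membrane. It may lose its ability to bind factor H, but that doesn't matter here, because it only needs to display stretches of sequence that antibodies recognize. At about 20 kDa it should transfer readily, and it experiences the same treatment as the B31 protein.

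Then the antibodies arrive, and I wonder whether it looks too foreign. At 85% identity, it differs at roughly 25 positions, enough to destroy some epitopes. That could defeat a monoclonal antibody, but these are polyclonal sera against two full-length proteins. For the molecule to disappear, nearly all the well-recognized linear epitopes would have to be altered. Since differences among OspE variants tend to cluster and leave conserved stretches, I would expect a modest loss of signal at most. Dividing the total between two paralogs also makes each band lighter, but that should not hide either when B31 is clearly detected.

I expect two bands in that lane, at about 19 and 21 kDa, and the clone will correctly be scored as producing OspE. They may be somewhat weaker than the B31 signal, particularly at 1:20,000, and the two antisera may favour different bands. Their intensities will reflect antibody recognition as well as abundance, so I would not read a fainter band as lower production.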